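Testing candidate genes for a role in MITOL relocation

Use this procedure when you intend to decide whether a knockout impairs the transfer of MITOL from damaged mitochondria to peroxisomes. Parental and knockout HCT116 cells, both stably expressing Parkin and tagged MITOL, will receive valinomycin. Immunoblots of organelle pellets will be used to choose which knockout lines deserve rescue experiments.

A weak peroxisomal band could reflect poor recovery as well as poor transfer. In needle-homogenized HeLa cells, much transiently expressed MITOL remains in the 20,400 × g supernatant despite its four transmembrane segments. How much escapes the faster spin below is uncertain, so measure it in each line.

1. Treat cells with 10 µM valinomycin or vehicle for three hours. Keep NMS-873 out of these cultures, because 10 µM blocks relocation completely.
2. Give four Potter-Elvehjem strokes in 20 mM HEPES-NaOH (pH 7.5), 0.25 M sucrose, 1 mM DTT, 2 mM EGTA and EDTA-free protease inhibitors. Adding 10 µM NMS-873 here is optional and has no demonstrated benefit.
3. Spin at 800 × g for 5 minutes to remove nuclei.
4. Spin the supernatant at 3,000 × g for 10 minutes to collect mitochondria, along with some peroxisomes.
5. Spin the next supernatant at 100,000 × g for 30 minutes. This gives a peroxisome-rich pellet almost free of mitochondria. Keep the liquid above it.
6. Blot equal cell equivalents of both pellets and the final supernatant for MITOL, Tom20, PMP70 and LDH. This step matters most, because pellets alone conceal unpelleted protein.
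7. Divide MITOL in the second pellet by MITOL in both pellets. In parental cells, expect about a quarter at rest and roughly a third to a half after valinomycin.
8. Divide supernatant MITOL by the sum of all three fractions. If this differs between lines, the pellet ratios describe different portions of the protein and cannot alone show a transfer defect.
9. Image intact cells with mitochondrial and peroxisomal markers, since a supernatant band does not establish that MITOL was stranded in the cytosol.

Advance a line to rescue when its peroxisomal gain is reduced with all three fractions counted and its images agree.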